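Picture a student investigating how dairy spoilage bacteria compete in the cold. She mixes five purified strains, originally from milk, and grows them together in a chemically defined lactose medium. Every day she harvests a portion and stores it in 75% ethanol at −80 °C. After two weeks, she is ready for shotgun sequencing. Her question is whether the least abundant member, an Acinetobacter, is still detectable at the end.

Most of you would extract total DNA and sequence it, and here you would be right. When does that fail? It fails in real milk, where DNA from animal cells buries rare bacteria, and where host depletion can help even after ethanol storage. But she grew purified strains in defined medium, so there is no host DNA. Her target competes for reads only with other bacteria. She should pellet the cells, remove the ethanol, bead beat and extract everything, then sequence deeply enough for the rare member, with a blank alongside.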